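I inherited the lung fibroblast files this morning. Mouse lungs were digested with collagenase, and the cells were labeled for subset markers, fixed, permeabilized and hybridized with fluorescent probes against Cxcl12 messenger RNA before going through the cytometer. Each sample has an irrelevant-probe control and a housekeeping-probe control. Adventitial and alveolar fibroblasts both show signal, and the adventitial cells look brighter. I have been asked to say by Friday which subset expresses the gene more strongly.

My first thought is whether a cell could be bright here because of something its neighbor made. That can happen when an antibody detects CXCL12 protein in permeabilized cells. The secreted chemokine sticks to receptors and heparan sulfate, and the antibody reports that outer coat along with whatever is inside. With such data I would want a parallel stain of intact cells and a transcript measurement.

These probes, however, detect the messenger RNA itself. Chemokine sitting on a membrane gives them nothing to hybridize to, so a surface aliquot would contribute nothing, and the ordinary analysis is right.

I will gate live single cells, define the two subsets, and confirm that the housekeeping probe worked in both. For each subset I will subtract the irrelevant-probe median from the Cxcl12 median, then make a paired comparison with the mouse as the unit. If the adventitial cells are consistently higher, I will report that they express more Cxcl12 transcript, which answers the question I was given.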